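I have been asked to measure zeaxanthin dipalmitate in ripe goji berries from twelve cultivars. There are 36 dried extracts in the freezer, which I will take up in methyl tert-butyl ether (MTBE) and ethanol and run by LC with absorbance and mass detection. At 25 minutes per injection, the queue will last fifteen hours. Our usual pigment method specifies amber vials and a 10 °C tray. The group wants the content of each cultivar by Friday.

The tray setting worries me most. This diester is so apolar that it can leave solution in the cold, probably by crystallizing, even with MTBE present. Six hours could cost roughly half the signal, making late cultivars look poor. I will set the tray to 20 °C and rely on 0.1–0.2% butylated hydroxytoluene against oxidation. Since the rate probably depends on the extract, I will first inject my richest one hourly for fifteen hours and regress area on time. Drift in percent per hour, 100 × slope / intercept, should be near zero.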